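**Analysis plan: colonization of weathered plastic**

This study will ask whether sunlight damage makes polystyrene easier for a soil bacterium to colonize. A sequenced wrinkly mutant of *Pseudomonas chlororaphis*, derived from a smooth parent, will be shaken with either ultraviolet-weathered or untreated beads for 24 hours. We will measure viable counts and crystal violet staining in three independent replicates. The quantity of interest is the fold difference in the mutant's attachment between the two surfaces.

**Primary outcome.** We will analyze wrinkly colony-forming units (CFU) per bead. In shaken bead assays of the related *P. fluorescens*, a sequenced wrinkly *wspF* culture can return roughly a third smooth colonies. This estimate derives from bench observation of one clone without a baseline purity measurement. Whether our species behaves similarly is unsettled, so its purity will be considered unknown until plated. Totals alone could mistake smooth cells' preference for a surface for that of the mutant.

**Data collection.**

1. Three overnights will be grown at 28°C and 150 rpm, each in 2 mL Queen's B medium with two untreated 7 mm polystyrene beads.
2. After sonication for 10 seconds at 30% amplitude, a sample of each will be diluted and plated.
3. Each overnight will be diluted 1:100 into two tubes of fresh medium, one with two weathered beads and one with two untreated beads, and incubated identically for 24 hours.
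4. One bead per tube will be vortexed in phosphate-buffered saline for 2 minutes, and dilutions will be plated on half-strength T-soy agar.
5. Every counted colony from inocula and harvests will be classed as wrinkly or smooth.

**Calculations.** CFU per bead will equal the colony count multiplied by the dilution factor and by the ratio of suspension volume to plated volume. Inocula will be expressed as CFU per mL. Smooth percentages will be described as shares of colonies, since a clump of wrinkly cells is counted only once.

**Secondary outcome.** Crystal violet on the second bead will represent the biomass of the entire population. We will not scale it by the wrinkly fraction, which cannot show how much stained material each type contributes.

**Reporting.** Wrinkly and total CFU will appear separately for every inoculum and harvest. The weathering effect will be the geometric mean of the three paired ratios of wrinkly CFU on weathered versus untreated beads, with a 95% confidence interval.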